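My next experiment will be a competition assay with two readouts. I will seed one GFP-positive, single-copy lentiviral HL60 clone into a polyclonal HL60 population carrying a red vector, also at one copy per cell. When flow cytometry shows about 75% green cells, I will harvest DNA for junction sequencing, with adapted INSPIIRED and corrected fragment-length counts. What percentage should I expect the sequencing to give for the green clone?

I should be ready for something near 50%, even with the flow reading correct. Shear-length counts can understate a clone this large by that much despite correction, probably because it uses up the available lengths. Competing the cells in a flask does nothing to change that measurement.

There is also a smaller chance of seeing almost nothing. Most HL60 sites pass the 95% BLAT identity cutoff, but an occasional one is nearly wiped out. I will filter the same alignments at 95%, 80% and no cutoff to see whether my site jumps. Dropping the cutoff would restore it only partly in a mixture, and a site can be largely missed at all three settings. If mine is being lost, I will remake the libraries and follow IS-Seq in full, with mapping-quality threshold 0.

With the site recovered, I expect linker unique molecular identifiers (UMIs) or raw reads to give roughly 65–75%. I will check the counts against known DNA mixtures of this clone, then compare the flow result with UMIs, using reads as my fallback.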